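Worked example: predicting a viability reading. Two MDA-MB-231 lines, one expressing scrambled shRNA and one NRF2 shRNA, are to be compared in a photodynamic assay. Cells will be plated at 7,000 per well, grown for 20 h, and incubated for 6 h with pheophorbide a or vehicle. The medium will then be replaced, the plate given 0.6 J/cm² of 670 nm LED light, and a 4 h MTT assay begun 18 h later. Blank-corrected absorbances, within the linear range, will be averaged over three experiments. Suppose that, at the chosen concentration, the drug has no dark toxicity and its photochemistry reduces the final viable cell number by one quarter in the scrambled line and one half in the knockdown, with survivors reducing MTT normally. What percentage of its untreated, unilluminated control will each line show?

The reading is the blank-corrected absorbance of treated wells divided by that of the same line's untreated, unilluminated wells. Because absorbance is in the linear range and survivors reduce MTT normally, this ratio equals the ratio of viable cell numbers. Any difference in growth or baseline MTT reduction between the lines cancels when each is normalised to its own control.

Since the control is unilluminated, any injury from light alone would add to the apparent drug effect. Heating can be bounded simply. A well of about 0.32 cm² receives roughly 0.2 J, which would warm 100 µL of medium by about 0.5 °C even if all of it were absorbed and none escaped. Actual absorption at 670 nm is a small fraction of that. The cells' own pigments also absorb weakly at this wavelength, and 0.6 J/cm² is far below the red-light doses that ordinarily harm unsensitised cells. Shifting the answer appreciably would require light alone to remove around a tenth of the cells, which is implausible even with weakened NRF2 defences. A light-only well would document this.

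Residual pheophorbide a could in principle absorb at the formazan wavelength or affect formazan under illumination. However, the medium has been replaced, the amount retained in cells is tiny compared with the formazan produced, and MTT is added 18 h after the light exposure. Neither effect should be appreciable. Regrowth during those 18 h needs no correction either, because the stated reductions refer to final viable cell number.

The scrambled line should therefore read about 75% of its untreated, unilluminated control, and the NRF2 knockdown about 50%. The 25-point gap reflects greater photodynamic sensitivity in the knockdown.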